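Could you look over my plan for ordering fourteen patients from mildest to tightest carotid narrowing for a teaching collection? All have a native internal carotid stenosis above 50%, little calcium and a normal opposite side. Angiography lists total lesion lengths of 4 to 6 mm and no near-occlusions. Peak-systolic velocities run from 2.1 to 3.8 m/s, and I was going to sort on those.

Go ahead and sort by velocity. That ordering can mislead when lesions reach about 7 mm or more and differ in length, because longer ones tend to run faster at a given lumen area. Velocity is then better modelled against length divided by area. Yours all measure 4 to 6 mm, where no length effect is apparent, so no adjustment is needed. Use each patient's highest angle-corrected reading and treat close values as ties. The cutoff is approximate and reports on length conflict, so spot-check your order against the angiograms.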